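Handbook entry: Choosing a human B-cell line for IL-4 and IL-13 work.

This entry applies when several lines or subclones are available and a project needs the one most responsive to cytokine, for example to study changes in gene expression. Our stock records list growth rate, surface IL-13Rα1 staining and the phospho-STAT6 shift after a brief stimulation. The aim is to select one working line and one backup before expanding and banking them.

The usual choice is the line with the largest phospho-STAT6 shift, but that shift can be strong in cells that do little afterward. A truncated receptor, IL-13Rα1-LOR1a, permits phosphorylation while inducing many target genes poorly and antagonizing full-length IL-13Rα1. Surface staining counts both forms, so it cannot settle the choice. Select on a later output.

1. Pilot several doses around 20 ng/mL at 24 and 48 hours. This establishes whether CD23 is inducible in your lines. If nearly every cell is positive, reduce the dose or use background-subtracted median CD23 fluorescence.
2. Seed each line into cytokine and plain medium at equal density on the same day. CD23 can drift during culture, so the control must age alongside the treated cells.
3. Stain both wells for viability, CD19 and CD23 at the chosen time, normally 24 hours. Exclude dead cells because they bind antibody nonspecifically.
4. Subtract the untreated CD23-positive percentage from the treated percentage, and order the lines by that difference. **This number decides the selection**, because it shows whether signaling produced a response.
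5. Fix a separate aliquot after 30 minutes of stimulation for pSTAT6. A strong signal with little CD23 gain suggests a downstream defect. If both fail, check the health of the culture.
6. Repeat the best and worst lines from another vial to exclude a bad thaw, and plot CD23 gain against pSTAT6 to expose disagreements.
7. Investigate those disagreements by isoform-specific RT-qPCR for both receptor transcripts. Use RNA saved at the CD23 harvest, because their ratio can change in culture.

Support for this mechanism comes from engineered cells and a small amount of donor work, so your plot is the test of whether it matters in these stocks. IL-4 can bypass IL-13Rα1 through the common gamma chain receptor, so qualify each cytokine separately. Projects concerned only with proximal signaling can still select on pSTAT6.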